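When something comes apart, how do you know that your method didn't do it?

A loosely joined protein complex treated with the crosslinker DSSO can split on a native gel while staying whole in solution. Possibly the reagent weakens a contact without bridging it, and electrophoresis finishes the job.

Heart tissue in serum-free medium can seem exhausted after its outgrowing cells are harvested with a protease. Cells still emerge, but the enzyme has probably removed the dish coating that they grip. In both cases, the sample is blamed for an attachment lost in handling.

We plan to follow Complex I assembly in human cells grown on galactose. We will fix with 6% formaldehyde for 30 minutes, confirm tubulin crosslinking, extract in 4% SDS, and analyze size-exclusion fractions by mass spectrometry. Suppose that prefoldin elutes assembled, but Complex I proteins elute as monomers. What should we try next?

A disruptive treatment comes before the measurement. Such treatments undo poorly secured attachments, while sturdier ones survive to reassure us.

| Case | Treatment | Vulnerable part | False verdict |
|---|---|---|---|
| Gel | Electrophoresis | Weak contact | Ruined batch |
| Dish | Protease | Coating | Spent tissue |
| Column | SDS | Unlinked subunits | Failed assembly |

Assembly will be underestimated, and unlike a coating, it cannot be put back afterward.

Even this heavy fixation can fail for complexes in or facing the mitochondrial matrix. Complex I and the small mitoribosomal subunit run largely as monomers, probably because too few links form. Tubulin reports only on the cytosol.

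Next, separate an unfixed extract under native conditions. If Complex I is intact there, use those data. Other formaldehyde concentrations or an NHS-diazirine crosslinker are options, but rescue is untested. Before predicting assembled sizes from any fixation, immunoblot a known complex from each compartment of interest to confirm that it is linked.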